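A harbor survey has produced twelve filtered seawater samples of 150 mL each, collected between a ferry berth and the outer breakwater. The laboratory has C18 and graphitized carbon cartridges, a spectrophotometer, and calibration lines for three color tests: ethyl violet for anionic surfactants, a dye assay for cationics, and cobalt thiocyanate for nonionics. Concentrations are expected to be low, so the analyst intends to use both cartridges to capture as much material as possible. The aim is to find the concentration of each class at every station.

Start with conservation of mass. The recovered amount of a class is C₁V₁ + C₂V₂, where C and V are the concentration and volume of each cartridge's extract. Pooling preserves this amount, but measures it correctly only if each assay ignores the other classes.

That condition fails. Anionics probably pair with cationics and block dye binding, so one part anionic to five parts cationic suppresses the reading substantially, and a fivefold excess can erase it. Cationics, in turn, inflate cobalt thiocyanate readings, roughly threefold at fivefold excess.

The error therefore depends on what shares a vial. C18 mainly recovers anionics and nonionics, while carbon mainly recovers cationics and nonionics. Pooling reunites the interfering classes, so the addition must come after measurement.

1. Pass the sample through C18, collect the flow-through, and load that onto carbon.
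2. Elute each cartridge into its own vial with 8 mL of acetonitrile.
3. Dry under nitrogen and redissolve each residue in a measured volume of ultrapure water, about 4 mL.
4. Because separation is incomplete, run all three assays on both extracts and on procedural blanks for each cartridge. Use 1.1 mL for anionics, 1.1 mL for cationics and 1.5 mL for nonionics, adapted to your calibration.
5. Calculate C = D × (A − A_blank)/m, where A is absorbance, m is the calibration slope and D is any dilution beyond that of the standards.
6. For each class, report (C₁V₁ + C₂V₂)/V_sample, here dividing by 150 mL.

Some interference can remain. Spike a replicate of each extract with cationic standard, since poor recovery suggests masking, and distrust nonionic values where cationics are comparably concentrated. Include sodium sulfate in the ethyl violet assay.

These effects are known from only a few model surfactants, so carry a mixed standard in salt water through every step and report your own recoveries. Treat cationic totals as likely underestimates.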